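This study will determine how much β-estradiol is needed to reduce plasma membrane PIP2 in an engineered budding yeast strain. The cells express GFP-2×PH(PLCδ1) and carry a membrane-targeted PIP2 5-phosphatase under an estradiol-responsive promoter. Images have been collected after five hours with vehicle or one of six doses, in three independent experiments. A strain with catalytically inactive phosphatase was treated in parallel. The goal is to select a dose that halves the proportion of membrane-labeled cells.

Loss of membrane labeling will be analyzed directly. This readout can miss compounds that act by binding PIP2, probably because they must compete with the reporter, and such compounds call for a background with partly lowered PIP2. Here, estradiol induces an enzyme that consumes the lipid. The compound has no need to compete for binding, so no additional sensitization is required.

An analyst blinded to treatment will classify over 100 cells per strain, dose and experiment as labeled or unlabeled, using one fixed criterion. Each percentage will be divided by the vehicle value for the same strain and experiment. The independent experiment will be the unit of replication.

We will fit a decreasing dose–response curve and report the concentration at which relative labeling equals 0.5, with its confidence interval. The inactive phosphatase strain will show whether estradiol or protein induction changes localization without lipid hydrolysis.

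Doses that leave labeling unchanged will be reported as producing no detectable reduction. If no dose reaches the target, we will extend the range before selecting one.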